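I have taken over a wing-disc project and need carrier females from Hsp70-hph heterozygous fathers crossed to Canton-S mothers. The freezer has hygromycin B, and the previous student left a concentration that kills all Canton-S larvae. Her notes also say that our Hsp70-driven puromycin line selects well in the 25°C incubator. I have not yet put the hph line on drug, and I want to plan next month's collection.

The obvious move is to copy the puromycin routine and cut the dose if few flies emerge. But leaky Hsp70 expression may not protect hph carriers, and less drug invites escapers. I will plan 30-minute shocks at 37°C on days 1, 3, 5 and 7. Because the hph evidence covers only one site, I will first test my cross and Canton-S across doses, heated and unheated. I want the lowest dose that kills all Canton-S while my cross yields about half its equally heated vehicle control, with every survivor PCR-positive.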